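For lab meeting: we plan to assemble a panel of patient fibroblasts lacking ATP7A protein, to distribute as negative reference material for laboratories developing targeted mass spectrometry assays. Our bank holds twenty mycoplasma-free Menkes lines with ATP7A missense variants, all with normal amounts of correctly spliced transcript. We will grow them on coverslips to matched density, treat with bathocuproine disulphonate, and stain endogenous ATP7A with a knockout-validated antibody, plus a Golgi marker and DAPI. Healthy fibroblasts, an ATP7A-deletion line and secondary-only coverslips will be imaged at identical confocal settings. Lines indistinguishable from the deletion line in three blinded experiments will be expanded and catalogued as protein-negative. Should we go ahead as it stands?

We need these lines to contain too little ATP7A for a targeted mass spectrometer to detect, so let's ask whether a blank coverslip tells us that. All twenty carry missense variants and make normal amounts of correctly spliced message, so we expect them to translate full-length protein. Some variants will misfold and be degraded faster, but even a tenfold shorter half-life leaves about a tenth of the normal amount at steady state.

Our controls deal with the usual staining problems. The knockout-validated antibody, deletion line and secondary-only coverslips cover nonspecific signal, while blinding and fixed settings cover scoring bias. A substitution could spoil the epitope, though probably in few lines, given a protein of about 1,500 residues. Copper chelation should keep normally trafficking ATP7A in the trans-Golgi network, but we can't count on it to bring back a misfolded variant held in the endoplasmic reticulum.

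That matters because endogenous ATP7A is visible largely through being concentrated. If the Golgi covers roughly five percent of a fibroblast's footprint, spreading the same protein through the reticulum dims it something like ten- to twentyfold. Add faster degradation and we are near one percent of normal Golgi brightness, easily lost in autofluorescence. That line could match the deletion in all three experiments while retaining a tenth of its protein. Digestion releases peptides wherever the protein sat, so a sensitive assay could detect them, and our recipients would mistake real signal for interference or carryover.

We shouldn't go ahead as it stands, because the screen is likely to select lines with dispersed, residual protein and label them negative. Let's build the panel from the deletion line and additional lines with deletions that abolish expression, and confirm each by targeted mass spectrometry of several ATP7A peptides, with a stated detection limit, before cataloguing it.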